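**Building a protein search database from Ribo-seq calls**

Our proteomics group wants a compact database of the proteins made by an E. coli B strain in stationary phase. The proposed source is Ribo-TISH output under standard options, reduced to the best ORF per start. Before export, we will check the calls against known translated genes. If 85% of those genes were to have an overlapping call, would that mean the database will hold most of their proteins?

It would not. This workflow often yields short ORFs nested in E. coli genes, so an entry could lack most of its protein's peptides while passing the overlap check.

1. **Recount with a length requirement.** Using coding coordinates, run `bedtools intersect -u -s -f 0.7 -r -a translated_cds.bed -b calls.bed | wc -l` and divide by the gene total. This credits a gene only when it and one same-strand call cover at least 70% of each other.

2. **Require that call to share the gene's stop too.** Protein entries depend on frame. The stop cannot serve alone, because in-frame fragments also end there.

3. **Rerun at `-f 0.01` and `-f 0.9`.** The spread reveals how much apparent recovery rests on poor matches. A roughly tenfold gap between 1% and 70% is typical for this workflow.

4. **If the gap is large, examine genes accepted only at 1%.** This separates short, truncated calls from neighboring or overlong ones.

5. **Judge the database by the 70% result.** Rescoring does not lengthen any entry. If recovery is low, hold the export and supply annotated protein sequences for the known genes.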